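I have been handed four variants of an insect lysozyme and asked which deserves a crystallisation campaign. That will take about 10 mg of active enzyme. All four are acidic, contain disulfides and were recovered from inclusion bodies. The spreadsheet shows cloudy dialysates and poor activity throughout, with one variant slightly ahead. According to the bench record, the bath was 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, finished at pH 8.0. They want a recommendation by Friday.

These yields come from a race between folding and aggregation as denaturant leaves the bag, so they reflect the bath as well as the variant. This bath would have reached roughly pH 10–10.5 before someone acidified it. That correction may have stripped away useful protection, and ranking now could mean discarding a perfectly good candidate.

I will remake the phosphate and salt at pH 8.0, add arginine base afterwards at 8.71 g/L, and simply note the chilled reading. Portions lowered to 9 and 8 with HCl will be my comparators. After ruling out alkali sensitivity, I will step each variant down from fresh urea on ice to no more than 0.5 mg/mL. Small bags will go into separate cold baths overnight, followed by 6–12 hours in replacement buffer.

My ranking will use total activity per milligram loaded, assayed at identical pH. I cannot assume that alkaline wins, since the precedent is just one protein. High pH can also deamidate the enzyme, which matters for crystals, so I will keep exposure short. Before recommending a variant, I want a clean non-reducing gel and an aliquot that survives transfer into storage buffer.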